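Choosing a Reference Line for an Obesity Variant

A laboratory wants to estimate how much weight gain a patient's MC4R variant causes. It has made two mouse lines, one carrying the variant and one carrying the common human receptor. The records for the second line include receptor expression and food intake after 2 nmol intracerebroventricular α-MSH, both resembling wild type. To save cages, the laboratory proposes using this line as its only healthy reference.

First retest the reference line near the lowest α-MSH dose that reliably suppresses feeding in wild-type littermates, and at five times that dose. Humanization can itself reduce sensitivity and cause obesity, in which case the variant would be judged against an impaired control.

The existing records cannot exclude this. If response = maximum × dose/(dose + ED50), where ED50 is the half-maximal dose, a k-fold potency loss shows best at √k times the wild-type ED50. Far above that, both curves reach the same plateau.

Reasonable starting conditions are vehicle, 40 pmol and 200 pmol, each in 2 µL. Support for these amounts is limited, so confirm them with a wild-type pilot in three- to fivefold steps. Dose two hours before lights-off, express five-hour intake relative to individual baselines, and test the genotype-by-dose interaction. Compare growth curves as well.

A shortfall that disappears at the higher dose indicates reduced sensitivity. The project should then retain wild-type littermates and report the variant's effect as measured on an already impaired background.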